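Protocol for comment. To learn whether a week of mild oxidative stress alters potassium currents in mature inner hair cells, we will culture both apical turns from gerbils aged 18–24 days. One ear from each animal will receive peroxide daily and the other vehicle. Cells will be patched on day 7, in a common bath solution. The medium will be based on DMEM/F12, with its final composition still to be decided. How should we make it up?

Comments. Differences between animals are already handled by pairing the ears.

Pairing cannot reveal a change that culture imposes on both sides, though. Cells that depend on continuous stimulation to hold their adult character slide backwards once it stops, and a treatment is then tested on a different sort of cell from the one intended.

Unmodified DMEM/F12 would have this effect, because its 1.1 mM or so of calcium closes most of the transducer channels that keep these cells depolarised at rest. Any harm that peroxide does to BK current would be hidden by its loss in both ears.

Expect the cells to be recordable for at least eight days. In ordinary medium, however, fast BK current disappears by about day 5, and the immature inward rectifier I_K1 returns, to about 100 pA on day 8. Calcium as low as that of endolymph increases transducer current and helps BK persist, so proceed as follows.

1. Supplement DMEM/F12 with 10 mM HEPES, 2% serum and ampicillin.
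2. Add roughly 2.2 mM HEDTA, and verify about 40 µM free calcium.
3. Give each explant 100–150 µl, at 37 °C on collagen.
4. Measure BK near −25 mV within 0.7–1 ms, and look for I_K1 with hyperpolarising steps from −64 mV.
5. Compare both groups with freshly dissected tissue.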